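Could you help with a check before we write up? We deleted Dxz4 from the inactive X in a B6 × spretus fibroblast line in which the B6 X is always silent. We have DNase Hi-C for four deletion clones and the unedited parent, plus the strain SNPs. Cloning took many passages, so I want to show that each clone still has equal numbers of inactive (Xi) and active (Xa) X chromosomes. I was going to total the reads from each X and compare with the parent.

Count only pairs that join different chromosomes (trans pairs). Pairs within a chromosome (cis) inflate the Xi, sometimes by about a fifth, which resembles an extra Xi in a fifth of cells. Your deletions may increase that inflation, so dividing by the parent will not reliably cancel it.

Treat each library separately:

1. Keep deduplicated trans pairs with MAPQ of at least 30 at both ends, dropping Xi–Xa pairs.
2. Assign each end by its own SNPs.
3. Inspect B6/spretus for every autosome and remove clear outliers, even in the parent.
4. Calculate Xi/Xa = (B6 X ends / spretus X ends) / (B6 ends / spretus ends, each summed over retained autosomes).
5. Judge departures from 1 against the spread of autosomes normalized the same way. An extra Xi gives about 2, an extra Xa 0.5, and Xi loss 0.

The evidence for this bias comes from few lines, so repeat with all pairs. An excess that vanishes in trans suggests an artifact. Add X-paint FISH, since no ratio separates 1:1 from 2:2.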